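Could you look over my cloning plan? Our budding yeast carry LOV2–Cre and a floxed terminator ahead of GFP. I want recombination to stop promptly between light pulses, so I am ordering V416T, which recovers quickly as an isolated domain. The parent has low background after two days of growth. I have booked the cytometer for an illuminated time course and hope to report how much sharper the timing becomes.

Plan on losing that low background. Changing LOV2 recovery frequently weakens the cage too, and two days allows plenty of irreversible excision before your time course begins.

Order several substitutions. Grow each alongside the parent for equal times, with and without illumination, and keep only those that stay quiet unlit and still respond. Measure their timing by varying the dark intervals, anticipating a much smaller improvement than the isolated domain suggests. This pattern rests on little evidence and is not seen everywhere, so check it in your strain before using that booking.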